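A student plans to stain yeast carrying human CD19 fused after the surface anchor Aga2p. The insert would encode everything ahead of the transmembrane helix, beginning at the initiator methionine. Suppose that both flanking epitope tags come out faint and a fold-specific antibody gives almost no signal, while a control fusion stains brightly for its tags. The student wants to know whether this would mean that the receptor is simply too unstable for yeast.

**Would instability be the whole answer?**

No. This insert retains the native signal peptide and a short, largely hydrophobic stretch beside the membrane. Together they cause a large drop in both tags and a near-total loss of fold-specific binding. The stretch does damage even alone, so this construct cannot fairly test the wild-type fold.

**What should the student compare?**

The student should make four inserts: the original, one without the signal peptide, one without the stretch, and P20 to P278, which omits both. Structural cysteines and the epitope must stay intact. Each insert should be induced three separate times and stained for both tags and antibody binding. Removing both segments works best.

**What if the tags recover but the antibody stays dim?**

That is expected, because trimmed wild-type CD19 still has limited stability and folding. Random mutagenesis at about three nucleotide changes per gene, followed by sorting for binding relative to display, gives around ten times the binding signal or more. The student should trim first, build the library on that insert, and check hits for soluble monomer by size-exclusion chromatography.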